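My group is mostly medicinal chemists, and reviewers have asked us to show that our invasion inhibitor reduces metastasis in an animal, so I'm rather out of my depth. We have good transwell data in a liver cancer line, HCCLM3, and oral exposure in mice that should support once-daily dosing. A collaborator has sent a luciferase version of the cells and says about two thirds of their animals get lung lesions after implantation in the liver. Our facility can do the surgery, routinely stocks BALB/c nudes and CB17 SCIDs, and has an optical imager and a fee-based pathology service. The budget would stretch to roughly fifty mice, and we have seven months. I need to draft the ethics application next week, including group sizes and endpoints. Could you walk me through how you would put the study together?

I would run one orthotopic study of vehicle against daily oral inhibitor, copying your collaborator's strain, implantation method and duration. BALB/c nudes are the usual HCCLM3 host.

Use six mice to confirm lung spread and timing, and four to check repeated-dose tolerability. Implant the other forty, image at one week, and randomise by liver signal, aiming for eighteen per arm. Dose from then until the fixed endpoint, typically six to eight weeks, imaging weekly. Allow two months each for approval, pilot and main study, and one for pathology.

Make the primary endpoint lung metastases per mouse, counted blind in step sections. Image the excised lungs before fixation, because the liver signal masks them in life. Weigh the liver tumours too, since reviewers will ask whether you simply slowed growth.

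Eighteen per arm gives roughly 80% power, at two-sided 5% significance, to detect incidence falling from 67% to about 20%. Only large effects are detectable, so don't split the animals across doses. Ask your collaborator for raw counts so that a statistician can power the count comparison.

In the application, include surgical analgesia, daily checks and humane endpoints of 15 to 20% weight loss, poor body condition, abdominal distension, jaundice or laboured breathing. Tumour and ascites can conceal weight loss, so condition scoring matters.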